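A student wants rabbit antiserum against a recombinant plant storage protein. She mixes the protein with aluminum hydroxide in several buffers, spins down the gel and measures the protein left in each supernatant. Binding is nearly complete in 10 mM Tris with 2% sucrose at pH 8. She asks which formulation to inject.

The usual choice is the best-binding buffer, but adsorption does not rank potency.

**What could go wrong?** Her buffer's ionic strength is only about 5 mM. With so little salt, alum can bind well yet immunize poorly.

**What should she change?** She should include 140 mM NaCl in the final mixture, then recheck binding and epitopes. Adsorption of 70–80% is acceptable.

**What settles the choice?** Antibody responses do. The salt evidence covers one antigen in one mouse strain, so she should compare both formulations across antigen doses, keeping aluminum fixed.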